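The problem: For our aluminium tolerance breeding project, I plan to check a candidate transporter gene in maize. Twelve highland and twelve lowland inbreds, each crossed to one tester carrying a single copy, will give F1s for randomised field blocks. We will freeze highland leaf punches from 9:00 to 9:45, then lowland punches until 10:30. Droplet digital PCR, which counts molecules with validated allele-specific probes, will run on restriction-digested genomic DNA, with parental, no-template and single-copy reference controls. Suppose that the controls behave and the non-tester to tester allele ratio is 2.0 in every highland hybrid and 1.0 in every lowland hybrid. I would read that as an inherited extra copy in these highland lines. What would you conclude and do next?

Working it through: What catches my eye is that all the highland samples are frozen before all the lowland ones, so ancestry is confounded with time of morning. For RNA that could matter, since transporter expression can follow the clock. But I am counting genomic DNA, and ninety minutes will not change an inherited copy number. Replication or endoreduplication in the leaf should copy both parental chromosomes, leaving their ratio essentially intact. I can drop the timing worry.

Does the counting method still have what it needs? Droplet PCR assumes that targets partition independently and that each is recognised. Tandem copies could travel together and be counted once, but the restriction digest addresses that, and the error would hide a duplication anyway. Maize is very polymorphic, so a probe might miss an allele, yet the probes are validated and the parental controls behave. Undercounting the tester allele could inflate the ratio, but the same tester gives 1.0 in every lowland hybrid. Differences in extraction yield cancel because both alleles come from the same nuclei.

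Could the tissue itself give two to one? Endosperm would, with its two maternal genomes, but these are leaf punches. Triploidy in all twelve highland crosses and no lowland cross is far-fetched. None of these alternatives survives, and an exact integer ratio across twelve hybrids is just what inheritance predicts.

I am therefore very confident that each highland line transmits two copies of the assayed sequence for the tester's one, while each lowland line transmits one. That conclusion concerns these lines, which may share a single ancestral duplication. Whether the extra copy improves aluminium tolerance is the next question, and the highland versus lowland contrast cannot answer it because the groups differ throughout their genomes.

I will run the sampling and assay as planned and accept that result as an inherited extra copy. Then I will self the highland F1s and test whether copy number segregates with root growth under aluminium, relative to growth without it, to learn whether it is worth selecting.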